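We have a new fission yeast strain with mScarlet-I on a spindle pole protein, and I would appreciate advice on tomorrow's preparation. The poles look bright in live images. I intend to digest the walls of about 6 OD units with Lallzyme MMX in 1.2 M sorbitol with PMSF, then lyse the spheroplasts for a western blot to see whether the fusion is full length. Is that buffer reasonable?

Yes, keep the PMSF. Inhibiting Lallzyme's weak protease causes trouble when fixed yeast must expand in a gel after very little proteinase K, where that activity seems to help loosen the cells. Your spheroplasts are headed for a blot, so nothing needs to expand, and proteolysis could only create misleading fragments.

Add the PMSF fresh, wash away the wall enzyme with sorbitol buffer, and lyse on ice with your normal inhibitors. Heat promptly in sample buffer, run an untagged control alongside, and compare the band with the fusion's predicted mass.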